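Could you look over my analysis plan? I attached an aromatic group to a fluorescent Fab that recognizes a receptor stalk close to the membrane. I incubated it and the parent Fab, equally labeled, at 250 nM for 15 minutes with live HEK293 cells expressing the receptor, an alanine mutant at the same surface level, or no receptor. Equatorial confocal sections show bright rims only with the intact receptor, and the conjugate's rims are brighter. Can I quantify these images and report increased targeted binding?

Bright rims arise when Fab collects at a surface, through either its epitope or the lipids. Lipid binding misleads on bare, cholesterol-rich synthetic vesicles, where aromatic conjugates may need about 3 mol% PEG2000-lipid to stand in for the missing glycocalyx. You imaged living cells, which have their own coat, and your negative cells are dark.

Go ahead with your analysis. Measure rim intensity relative to background at identical settings, compare the two Fabs across independent experiments, and report the increase as epitope-dependent binding at 250 nM.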